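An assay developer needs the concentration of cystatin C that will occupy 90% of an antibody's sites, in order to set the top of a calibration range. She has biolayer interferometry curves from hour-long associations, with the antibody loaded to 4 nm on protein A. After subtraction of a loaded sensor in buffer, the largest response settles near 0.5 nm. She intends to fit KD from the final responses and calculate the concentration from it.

First confirm KD with the antibody covalently coupled to amine-reactive sensors. Occupancy is C/(C + KD), so 90% requires C = 9KD, and any error carries straight through.

To see why confirmation matters, let α = 1 − exp(−(kon·C + koff)t) describe binding progress at concentration C. Antigen adds αRm, where Rm is the loss-free amplitude. Complexes leaving at rate kloss remove roughly αL(1 − exp(−kloss·t)) from the load L. Free antibody loses roughly (1 − α)D(t), where D is the reference's decline. Subtracting the reference adds back D(t), giving

S(t) ≈ α[Rm − L(1 − exp(−kloss·t)) + D(t)].

The loss terms cancel only if complexes and free antibody depart equally fast. For some antibodies, antigen hastens departure. Then, even with D near zero, a shrinking bracket offsets rising α and mimics equilibrium. A tenth of this load is 0.4 nm, nearly her entire response.

Fits of this approximation need koff fixed from covalent data and depend on starting values, so they suit comparisons only. If the two surfaces disagree in shape or constants, calculate 9KD from the covalent result.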